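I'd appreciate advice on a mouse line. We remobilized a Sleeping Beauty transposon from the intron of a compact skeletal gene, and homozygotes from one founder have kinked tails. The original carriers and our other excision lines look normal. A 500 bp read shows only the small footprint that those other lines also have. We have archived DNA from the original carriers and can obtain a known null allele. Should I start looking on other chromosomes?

Finish examining this gene first. In flies, a P element can depart cleanly from a chromosome that then proves to have a few bases added or lost 1–2 kb away. The evidence is limited and does not establish the same behavior for Sleeping Beauty, but your read could not detect it, and checking costs far less than mapping.

Using an affected homozygote, amplify overlapping segments through the promoter and entire gene, going at least 2 kb either way from the footprint. Sequence even the segments that look normal, since gels miss changes this small. Compare them with the same segments from the original carriers, your colony strain and a normal excision line. The mouse reference alone would confuse colony variants with new damage. Reamplify any unique change, coding or not, to confirm it.

Meanwhile, cross to the null. Kinked tails in pups carrying both alleles would implicate this gene, which rescue could confirm. In that event, unchanged sequence means you should widen the window. If the alleles complement and the region is unchanged, search elsewhere, including for a reinserted transposon.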